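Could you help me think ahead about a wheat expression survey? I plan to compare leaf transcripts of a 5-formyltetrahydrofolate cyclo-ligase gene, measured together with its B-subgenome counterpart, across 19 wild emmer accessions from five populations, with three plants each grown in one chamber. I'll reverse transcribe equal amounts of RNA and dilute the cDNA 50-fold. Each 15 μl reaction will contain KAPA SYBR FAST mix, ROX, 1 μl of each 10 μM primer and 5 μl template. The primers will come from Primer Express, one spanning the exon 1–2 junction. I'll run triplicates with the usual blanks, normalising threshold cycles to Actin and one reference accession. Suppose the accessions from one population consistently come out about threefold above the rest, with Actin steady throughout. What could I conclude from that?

Your threefold difference would be about 1.6 cycles, and SYBR responds to any double-stranded DNA, so it is fair to ask whether something else could supply it. Your primers are at about 0.67 μM each, which is on the high side and could favour dimers. But if expression were really equal, the extra product would have to provide roughly two thirds of the signal, specifically in one population. Dimers depend mainly on the shared primer mix, and at that level they should appear in your blanks at cycles close to the samples. With clean blanks, they are an unlikely explanation. A population-specific off-target product is also unlikely with a junction-spanning design, and an end-of-run melt curve would usually expose it.

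Sequence variation under a primer could also track population, and steady Actin would not reveal it. However, it would have to handicap all four other populations similarly, in an assay that draws on two gene copies and targets relatively conserved exons. That is possible, but less likely than an ordinary threefold expression difference among wild accessions.

You could reasonably conclude that this population has about three times the combined leaf transcript level of the gene and its B-subgenome counterpart under your chamber conditions, assuming near-doubling per cycle. Because the plants shared an environment, the difference is probably inherited. You could not say which copy is responsible, whether the cause lies at the gene or elsewhere, or whether it changes enzyme activity or reflects adaptation. Copy-specific primers would be the natural next step.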